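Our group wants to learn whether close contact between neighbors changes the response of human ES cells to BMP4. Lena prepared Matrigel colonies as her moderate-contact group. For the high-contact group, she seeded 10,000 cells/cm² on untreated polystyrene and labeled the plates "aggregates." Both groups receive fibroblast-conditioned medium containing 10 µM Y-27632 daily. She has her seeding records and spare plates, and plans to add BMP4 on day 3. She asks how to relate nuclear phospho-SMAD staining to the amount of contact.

The contact ranking is probably backward, which would reverse Lena's conclusion. Her "aggregates" should consist mostly of separate cells attached to the plastic, while her Matrigel cultures should remain colonies.

Daily Y-27632 keeps ROCK inhibited, lowering the myosin II activity on which junctions depend. Together with conditioned medium, which probably contributes attachment factors, it also allows growth on untreated polystyrene. On Matrigel, 10 µM is generally insufficient to break up colonies. This behavior is documented by only one laboratory, so she should establish contact directly before adding BMP4.

1. Prepare both groups with trypsin-EDTA at about 10,000 cells/cm², and never let the inhibitor lapse.
2. Examine the plate floor on days 2–3. On bare plastic, expect small, separate cells with large nuclei. Split any continuing cultures every 3–4 days, because clusters start to appear by day 5.
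3. Stain spare plates for Oct3/4 and E-cadherin. Assess about 50–100 cells in at least five areas, in three independent experiments.
4. Calculate contact index = Oct3/4-positive cells with linear E-cadherin at shared borders ÷ total Oct3/4-positive cells. Location is what counts, since junctions can vanish without any fall in total protein.
5. Relabel the groups by this index, adjusting density or dose if they overlap.
6. Verify that the dispersed cells retain Oct3/4, Nanog and three-germ-layer potential, and that they rebuild colonies on Matrigel once the drug is removed.
7. Add BMP4 and compare nuclear phospho-SMAD between the verified groups.

Even then, the surface differs along with contact, so she cannot attribute a difference to contact alone. A useful additional group is Matrigel with conditioned medium and 20 µM Y-27632, which loosens junctions on the same surface, although it changes the drug dose. Agreement between the two comparisons would strengthen her interpretation.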